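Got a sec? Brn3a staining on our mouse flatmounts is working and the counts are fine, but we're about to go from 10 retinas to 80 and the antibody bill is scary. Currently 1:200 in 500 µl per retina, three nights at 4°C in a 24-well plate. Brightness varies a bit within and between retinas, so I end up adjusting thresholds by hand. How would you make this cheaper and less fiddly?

Cut the volume and titrate the antibody. Try 200 µl per retina in 2 ml round-bottomed tubes on a rocker, comparing 1:200, 1:500 and 1:1000 on pieces of the same retina, still for three nights. If 1:500 gives the same counts, 80 retinas need 32 µl of antibody instead of 200. Buy a single lot.

For more even staining, remove the vitreous thoroughly, standardise fixation time and keep the tissue submerged in buffer with 0.5% Triton. Spread experimental groups across staining batches.

Then replace manual thresholds with StarDist in Fiji, which copes well with varying nuclear brightness, or RGCode, which was built for mouse ganglion cells but may need retraining for Brn3a. Background subtraction with a local threshold is a simpler fallback. Validate against your ten counted retinas, including dim regions, then lock the settings.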